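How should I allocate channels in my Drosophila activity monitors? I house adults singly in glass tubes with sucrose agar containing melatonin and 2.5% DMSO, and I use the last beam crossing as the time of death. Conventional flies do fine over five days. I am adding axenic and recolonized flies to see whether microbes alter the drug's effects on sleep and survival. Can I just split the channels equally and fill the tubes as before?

Reformulate the agar first. Axenic adults can die from 2.5% DMSO that conventional flies tolerate, and your monitor would record those deaths as though melatonin caused them. Solvent-free tubes would flag the loss without saving the run. Use a fully dissolved 400× stock at 25 µL per 10 mL, giving 0.25%, for everyone, including new conventional flies. That level is not proven harmless, so pilot it in axenic flies. Then reserve vehicle and solvent-free channels for all three groups, as recolonization may not protect. If vehicle survival lags anywhere, go lower and repeat.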